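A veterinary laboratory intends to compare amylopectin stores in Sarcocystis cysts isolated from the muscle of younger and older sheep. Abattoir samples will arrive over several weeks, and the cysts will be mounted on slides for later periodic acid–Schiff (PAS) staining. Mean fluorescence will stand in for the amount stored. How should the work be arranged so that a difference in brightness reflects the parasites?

A cyst's fluorescence above background can be modeled as content multiplied by staining yield. Taking logarithms and comparing groups gives

Δlog(fluorescence) = Δlog(content) + Δlog(yield).

The last term must vanish for brightness to report content, and preservation may affect it. Purified Toxoplasma mouse brain cysts of one type II line stain less brightly with PAS when fixed and stored in methanol at −20 °C than when given paraformaldehyde and cold buffer, while keeping their overall trend over infection. Alcohol thus cannot be presumed to give the best signal.

Use one method, and never pool intensities across methods. Try 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), followed by storage in PBS at 4 °C.

Is that sure to work? Uniform preservation reliably removes a change of method as an explanation. The brightness advantage is not established for Sarcocystis, so that part is only worth trying. To check, spread one amylopectin-rich preparation over replicate slides, preserve half each way, store equally long, stain together and image at one unsaturated exposure. Compare the difference in mean cyst intensity with the scatter among replicates, then commit to one method for all the sheep.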